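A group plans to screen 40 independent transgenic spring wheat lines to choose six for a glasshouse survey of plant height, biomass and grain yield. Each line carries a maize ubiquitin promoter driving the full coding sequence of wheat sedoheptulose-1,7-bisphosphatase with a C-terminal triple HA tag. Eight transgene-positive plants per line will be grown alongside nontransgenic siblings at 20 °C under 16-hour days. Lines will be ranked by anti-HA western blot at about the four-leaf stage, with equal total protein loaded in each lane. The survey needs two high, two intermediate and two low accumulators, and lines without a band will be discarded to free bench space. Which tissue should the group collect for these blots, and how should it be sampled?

SBPase works in chloroplasts, so leaf blade is the natural choice, but since we will discard lines on this result, we should ask whether a leaf could mislead us.

Could we miss expression there? The maize ubiquitin promoter is active in wheat leaves, and the full coding sequence supplies the transit peptide. Import removes the N terminus, so our C-terminal tag should survive it. Native SBPase won't bind anti-HA, and the siblings will reveal background bands.

Could leaf age distort the ranking? Yes, because a growing wheat leaf runs from immature cells at the base to older ones at the tip, and equal protein loading won't correct for chloroplast maturity. We therefore need the same position on the same fully expanded leaf. The promoter also responds to stress, but growth at 20 °C and immediate freezing leave little concern there. Flag leaves matter more for grain filling, but they won't exist yet.

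Could one plant misrepresent its line? Our positives may include both hemizygotes and homozygotes, and some could be silenced, so all eight should contribute.

So let's collect the middle 3 cm of the youngest fully expanded blade, with its ligule visible, usually leaf three as leaf four emerges. We'll take the same leaf from every plant, including controls, at a fixed time after lights-on, freeze it immediately in liquid nitrogen, and pool equal weights within each line for total protein extraction.

We can be confident this will separate high from low accumulators, though close neighbours may swap ranks. Our one precaution is to run a common positive extract on every gel, so that we can compare blots and won't discard a line because a blot failed.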